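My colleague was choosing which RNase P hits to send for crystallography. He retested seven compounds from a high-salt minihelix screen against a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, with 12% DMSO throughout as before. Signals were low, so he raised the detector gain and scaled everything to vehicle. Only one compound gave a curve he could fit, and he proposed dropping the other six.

Holding the solvent constant is standard practice, but here it probably suppressed the reaction he was trying to inhibit. Although RNase P can bear 30% DMSO with a minihelix in high Mg²⁺ and salt, roughly 2% may be its limit in his second assay. Scaling to vehicle disguises that loss, so no compound should be dropped yet.

He should compare initial mimic cleavage rates at 0.5, 1, 2, 5, 10 and 12% DMSO with a solvent-free reaction. Limits are known for few enzymes, and he can keep 12% if the rate holds.

Otherwise, he needs stocks strong enough that 100 × top dose / stock concentration falls within the tolerated percentage, or fresh solids dissolved in PEG 200. He can try 10% final PEG after checking solubility and titrating it likewise. He should then repeat all seven curves in the linear phase, with solvent-free controls and denaturing gel confirmation.

DMSO can also damage RNase P protein crystals, so ligand stocks in 50% PEG 400 are worth trying for soaks.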